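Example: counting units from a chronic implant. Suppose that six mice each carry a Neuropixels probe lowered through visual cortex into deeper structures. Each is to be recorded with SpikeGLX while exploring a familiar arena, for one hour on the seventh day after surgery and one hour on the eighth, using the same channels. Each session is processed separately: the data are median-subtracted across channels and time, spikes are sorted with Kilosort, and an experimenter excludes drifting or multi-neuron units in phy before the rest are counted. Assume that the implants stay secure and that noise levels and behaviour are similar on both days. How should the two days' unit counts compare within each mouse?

A Neuropixels probe detects spikes from neurons lying within roughly 50–100 µm of its recording sites. Median subtraction removes offsets and shared noise, Kilosort groups spikes by their waveforms across neighbouring channels, and curation removes clusters that are unstable or contain several cells. The final count thus depends mainly on which tissue the channels sample, how active its neurons are, and how far their spikes rise above the noise.

Here those conditions change little. The probe is secure, the channels are the same, and noise and behaviour are similar. A week after surgery, the tissue is usually changing slowly enough that one more day makes only a modest difference.

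Manual curation does involve judgement, and a strict experimenter will keep fewer units than a lenient one. To create a systematic difference between days, however, the standard would have to shift between the day-seven and day-eight sessions. Nothing suggests that here. The same procedure is applied to recordings of similar quality, so strictness moves both counts together, and borderline decisions add only some scatter.

Each mouse should therefore yield similar counts on the two days, with small rises or falls as marginal units appear or drop out. Differences between mice, whose probe tracks and tissue responses vary, will probably be larger. A mouse giving 150 units on day seven might, as a rough illustration, give 130–170 on day eight.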